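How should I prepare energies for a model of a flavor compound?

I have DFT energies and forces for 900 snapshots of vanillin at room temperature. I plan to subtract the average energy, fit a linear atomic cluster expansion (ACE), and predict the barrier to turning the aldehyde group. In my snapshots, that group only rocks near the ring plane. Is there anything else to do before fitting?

Change what you subtract. ACE interactions vanish as atoms separate, so using the average makes free atoms as stable as vanillin. This also reshapes the surface at unsampled angles, where your barrier could become an unphysical energy drop.

Calculate each element's isolated-atom energy, E0, in its ground spin state with your DFT settings. Fix the one-body terms to those values, and fit forces together with E_total − ΣE0, summing over all atoms. Use no centering or intercept. Test errors may rise slightly. The evidence covers few molecules, so check the rotation against DFT.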